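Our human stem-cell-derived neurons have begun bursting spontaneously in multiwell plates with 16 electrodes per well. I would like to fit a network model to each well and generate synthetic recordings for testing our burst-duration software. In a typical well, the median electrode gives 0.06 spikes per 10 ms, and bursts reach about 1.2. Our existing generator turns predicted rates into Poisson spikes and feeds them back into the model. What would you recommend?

Treat the random count generator as part of each fitted model, because it can alter the very durations you want to test.

Start with a coupled generalized linear model whose mean saturates as λ = λmax/(1 + exp(−H))^γ. Here H adds a baseline to filtered network spikes and subtracts adaptation. Estimate both λmax and γ, and avoid an exponential rate function, which seldom yields bursts.

Next, fit with negative-binomial counts, holding the shape r near the boundary between quiet and bursting counts. Five times the median electrode's average gives 0.3 for your typical well.

Represent each electrode's own past through adaptation alone. Update c ← c(1 − dt/τ) + S·dt/τ, where S is its count and dt is 10 ms. Fit roughly five timescales τ and their gains, common to the whole well. This lets longer pauses lead to larger bursts.

Then make the essential change to your generator. At every step, give each electrode its own new g from Gamma(shape r, scale 1/r), and draw from Poisson(gλ). The resulting counts are exactly negative binomial.

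At λ = 1.2, this leaves about 60% of bins silent, twice the share your present generator would. Silent stretches appear to extinguish the self-sustaining activity, while the occasional huge count is absorbed by saturation. Without g, your synthetic wells would probably burst often and take too long to stop. Refitting everything under Poisson would more likely leave them nearly burst-free, since the new couplings apparently cannot keep activity high.

Finally, generate recordings with no real spikes as input, since even a model that never bursts can forecast one bin ahead. Check durations, sizes, intervals and recruitment order against each well.

The basis for this advice is narrow and qualitative, and it may not carry over to your cells. Run a few wells with g fixed at 1 to see how much it matters.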